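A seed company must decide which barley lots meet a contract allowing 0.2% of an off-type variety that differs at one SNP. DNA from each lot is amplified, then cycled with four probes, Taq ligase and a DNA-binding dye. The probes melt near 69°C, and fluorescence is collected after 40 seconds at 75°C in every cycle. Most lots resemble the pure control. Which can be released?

Signal reflects true frequency f plus background B, so Ct ≈ a + b × log10(f + B). Lots therefore look pure whenever B swamps f. Ligase apparently keeps making false, amplifiable product during the read, even above the probes' melting temperatures, so B grows with read time. Ten extra seconds can roughly triple detection and quantification limits.

Before releasing anything, use the shortest reliable read and shorten one probe per strand to melt at 65–67°C. Evidence is limited, so confirm with pure controls and known mixtures that 0.2% is quantifiable, then retest the lots.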